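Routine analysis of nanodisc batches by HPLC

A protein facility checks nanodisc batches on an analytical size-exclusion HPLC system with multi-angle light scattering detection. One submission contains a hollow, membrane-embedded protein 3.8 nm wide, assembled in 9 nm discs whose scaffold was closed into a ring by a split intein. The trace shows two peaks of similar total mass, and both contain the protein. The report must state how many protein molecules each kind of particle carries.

Such traces can arise when belts of one length capture different numbers of proteins and fill the remaining space with lipid. An extra copy replaces lipid, so mass may barely change while the particle becomes more compact. Neither retention time nor total mass then counts copies reliably.

First subtract 2 nm from the disc diameter. Here the resulting 7 nm bilayer is narrower than a 7.6 nm pair, which implies an oval disc. Next estimate the lipids as N = 2(A − nP)/0.6, where A is the bilayer area, n is the copy number, and P is the footprint including the pore, with areas in nm². About 90 lipids remain with one copy, and roughly 50 or fewer with two.

Report the later peak provisionally as the two-copy species. Do not borrow an assignment from a co-eluting standard with another scaffold. Because support for the reversal is narrow, collect each peak and count copies by cryo-EM. Cross-check on a calibrated gel, taking twice the protein-to-scaffold molar ratio.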